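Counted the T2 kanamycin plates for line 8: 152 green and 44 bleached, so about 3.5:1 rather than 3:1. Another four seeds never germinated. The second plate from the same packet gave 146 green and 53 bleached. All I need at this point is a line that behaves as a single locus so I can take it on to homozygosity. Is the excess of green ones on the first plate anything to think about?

No, that is ordinary sampling variation. With 196 seedlings you expect 147 green and 49 bleached, so you are only five off, giving a chi-square of 0.68 against a cutoff of 3.84. Together the plates give 298 to 97, or 3.07:1, which fits a single locus very well. Two unlinked loci would give only about 25 bleached. The four ungerminated seeds can be left out, as they change nothing.

Take line 8 forward. Move about 12 healthy green seedlings to soil, let them self, and harvest each plant separately. A third should be homozygous, so 12 gives you about a 99% chance of getting at least one. Pick them without favouring the biggest, in case the homozygotes grow a little more slowly.

Plate 50 to 100 T3 seeds per plant on kanamycin, alongside wild type to confirm that the selection is working. Families that are entirely green came from homozygous parents, while the rest will segregate about 3:1 again. Keep two or three homozygous families and check transgene expression before bulking, since a single locus can contain tandem copies that silence when homozygous.

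If you'll want a null segregant as a control, grow some T2 seed without selection now and identify the negatives by PCR.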